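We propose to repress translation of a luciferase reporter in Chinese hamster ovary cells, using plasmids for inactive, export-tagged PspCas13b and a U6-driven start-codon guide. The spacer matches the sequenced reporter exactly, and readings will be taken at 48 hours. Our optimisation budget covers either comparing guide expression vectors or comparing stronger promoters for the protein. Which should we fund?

A spacer mismatch would be the obvious concern, but your sequencing excludes it. What concerns me is that two components must leave the compartment where their genes are transcribed, and neither arrival is checked. An undelivered part looks inactive however plentiful its partner. Similarly, a chloroplast protein can stop short of its membrane in darkened leaf cells, probably for lack of a light-generated gradient.

In human cells, U6 guides are mostly retained in the nucleus despite exported Cas13b. I suspect the same in hamster cells, where extra protein could leave you with weak repression and no explanation.

Fund the vector comparison, and include a U1 cassette, which gives capped, exported guides in human lines. Begin the transcript with adenosine, remove the snRNA body including its Sm site and stem-loop 4, and retain the native downstream region and 3′ box. With protein and spacer held constant, compare repression and guide location by RNA FISH.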